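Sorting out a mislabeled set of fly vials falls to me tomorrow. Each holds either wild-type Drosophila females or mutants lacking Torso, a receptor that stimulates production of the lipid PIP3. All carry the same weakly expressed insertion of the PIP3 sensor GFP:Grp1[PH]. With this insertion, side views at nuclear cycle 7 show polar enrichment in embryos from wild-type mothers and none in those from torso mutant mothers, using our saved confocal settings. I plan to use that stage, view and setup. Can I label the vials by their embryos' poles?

What would stop me is a sensor that lights the poles regardless of genotype. Strongly expressed GFP:Grp1[PH] does exactly that in early Drosophila embryos, where both ends remain enriched without maternal Torso. With such a stock, calling every bright embryo wild type would put the wrong label on the mutant vials.

My insertion, though, loses its polar signal in torso mutants. That is the comparison that decides whether a side view is usable, and it applies to the same stage and settings I'll have tomorrow. I don't need to explain why the strong sensor lingers, because my line has no leftover enrichment to explain. A membrane marker or a reduction in PIP3 synthesis would add nothing to this job.

I'll collect from each vial separately, lay several embryos on their sides, load the saved settings and photograph them at cycle 7. Vials whose embryos have enriched poles will be labeled wild type, and those whose embryos lack the enrichment will be labeled torso mutant.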